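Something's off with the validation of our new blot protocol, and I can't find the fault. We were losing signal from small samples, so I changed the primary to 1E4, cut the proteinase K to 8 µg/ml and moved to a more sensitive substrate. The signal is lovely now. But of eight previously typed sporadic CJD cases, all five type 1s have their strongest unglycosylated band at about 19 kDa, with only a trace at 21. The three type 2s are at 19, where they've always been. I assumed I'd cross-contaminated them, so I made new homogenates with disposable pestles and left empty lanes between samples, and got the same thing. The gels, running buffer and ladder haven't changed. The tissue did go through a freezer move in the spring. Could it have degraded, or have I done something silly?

My bet is the mild digestion combined with 1E4. At 8 µg/ml PK, type 1 can read 19 kDa, with 21 dominating only above roughly 25 µg/ml, possibly because 1E4 favours a shorter fragment that more enzyme destroys. Degradation is unlikely to shift all five alike, and your repeat argues against contamination.

The threshold is uncertain, so digest both types and normal brain at 8, 25, 50 and 100 µg/ml, and probe duplicate blots with 1E4 and your old antibody or 3F4. If 19 gives way to 21 kDa, that supports intact type 1. Suspect genuine minority type 2 only if both bands persist. If normal brain shows the band at 8 µg/ml, underdigested normal PrP is contributing.

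Don't assign types from the current blots. Return to your original antibody and PK, or use 1E4 where both types read correctly and normal brain is blank, normally 50 µg/ml or more. Keep the new substrate, and concentrate small samples with sodium phosphotungstate.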